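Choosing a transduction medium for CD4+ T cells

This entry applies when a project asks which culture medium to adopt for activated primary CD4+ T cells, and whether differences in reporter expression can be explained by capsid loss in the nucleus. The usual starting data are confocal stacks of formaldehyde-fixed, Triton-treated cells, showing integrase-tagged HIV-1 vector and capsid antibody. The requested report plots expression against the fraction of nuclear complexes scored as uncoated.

1. Stain fresh samples before plotting anything. CPSF6 blocks antibody access to nuclear capsid, so the existing "uncoated" fraction may largely reflect masking.
2. Incubate live cells with 15 µM PF74 for 2 hours at 37°C to displace CPSF6. Attach them in drug, fix for 15 minutes in 4% formaldehyde, and wash.
3. Apply ice-cold methanol for 10 minutes, then wash, block and stain. These cells require both treatments, although HeLa-derived cells need only one.
4. Validate each cell type with neither, either and both treatments, checking marker survival. CPSF6 removal alone does not prove accessibility.
5. Adopt the briefest effective pulse and compare spots per nucleus with DMSO controls, because whether PF74 eliminates spots is disputed.
6. Segment on integrase in three dimensions to retain capsid-negative complexes. Normalize to glass-bound particles in the identically stained DMSO sample.
7. Plot expression against normalized capsid signal, without calling bright spots intact, since several capsids can share a spot. Obtain integrity, DNA exposure and location from PF74-free samples, as the drug can open capsids and dislodge them from speckles.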